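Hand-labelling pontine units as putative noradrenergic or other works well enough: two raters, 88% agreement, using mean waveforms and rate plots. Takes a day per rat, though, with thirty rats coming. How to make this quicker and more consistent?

Train a simple classifier on the units you've already labelled, and have your raters review only the uncertain ones.

Script the extraction of spike width, waveform asymmetry, baseline firing rate and a regularity measure such as CV2, using the same filters and a comparable baseline period throughout. Widths overlap between cell types, but noradrenergic spikes, notched or not, tend to have a disproportionately late trough. So add a ratio: with the main peak upward, time from onset to trough divided by time from onset to the baseline crossing after the peak. Above about 1.7 suggests a candidate, but that cutoff is tentative, so look for a gap in your own histogram.

Exclude poorly isolated units first, then fit a logistic regression to the labels, settling disagreements by consensus. Test it by leaving out one whole rat at a time, since units from the same animal share quirks. Agreement with each rater near your current 88% is about as good as you can expect.

Start by accepting probabilities above 0.9 or below 0.1 automatically. For the rest, generate one page per unit with its waveform, rate plot and autocorrelogram, scored with a single keypress. Mix in a random tenth of the automatic calls, with predictions hidden, to catch drift. Build this viewer first, as much of your day may be going on opening files and making plots.

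If you have only a few dozen noradrenergic examples, use written thresholds for rate, regularity and the ratio (if it shows a gap) with a borderline band instead. Either way, freeze the rules before the thirty rats arrive. The labels will still be putative, so check them against any clonidine-tested or tagged units you have, and confirm that your main result survives dropping the borderline cells.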